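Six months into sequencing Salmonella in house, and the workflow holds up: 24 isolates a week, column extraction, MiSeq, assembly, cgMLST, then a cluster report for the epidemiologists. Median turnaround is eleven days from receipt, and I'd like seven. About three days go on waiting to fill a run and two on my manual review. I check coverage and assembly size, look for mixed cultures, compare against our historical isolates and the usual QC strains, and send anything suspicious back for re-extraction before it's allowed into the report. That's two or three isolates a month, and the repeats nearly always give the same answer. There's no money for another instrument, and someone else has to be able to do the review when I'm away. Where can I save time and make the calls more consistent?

I'd automate the review and sequence twice a week, which together should save about three days.

Script your checks into pass, review or fail. Reasonable starting limits are at least 30-fold coverage, a 4.4 to 5.3 Mb assembly, fewer than 300 contigs and at least 95% of cgMLST loci called. Add ConFindr for mixtures, SeqSero2 for serovar, and automatic comparison with historical isolates and QC strains. Validate against your six months of calls, then have your deputy review 20 to 30 cases blind using a one-page procedure.

Release passing isolates the same day. Since repeats nearly always agree, report borderline ones as provisional, holding only clear failures, mixtures and identity conflicts.

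Report QC strain matches provisionally too, as source unresolved, without linking cases on similarity alone. Descendants of Typhimurium ATCC 14028 cause real infections and can match lab stocks exactly. Re-extraction can't exclude earlier contamination, so check whether you or the sending lab handled the strain, request reculture or a fresh specimen, and have the epidemiologists ask about lab, food and animal exposures.

Run 12 isolates on fixed days, full or not. A v2 300-cycle kit gives ample coverage in about 24 hours, though you should verify your allele calls if that changes the read length. Consumables will cost more, so if that's unaffordable, time one weekly run just after your biggest delivery.

The last day should come from the six you spend elsewhere. Timestamp each step for a fortnight, extract straight from submitted cultures when they're pure and fresh, with a purity plate alongside, and have analysis start automatically when the run ends.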